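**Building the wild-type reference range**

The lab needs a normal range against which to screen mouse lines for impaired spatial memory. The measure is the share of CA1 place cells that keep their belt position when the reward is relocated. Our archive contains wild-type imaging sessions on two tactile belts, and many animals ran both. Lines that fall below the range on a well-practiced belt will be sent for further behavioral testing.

Most people would begin by pooling every well-practiced session as familiar. However, a healthy mouse can become mostly goal-referenced on its second belt and remain so after matched training. Pooling could lower the range and hide real deficits.

1. Recover each animal's belt order, lap counts and earlier reward moves, because "familiar" conceals all three.
2. Build the baseline from first-belt sessions recorded before any second-belt exposure. Later returns may not be equivalent.
3. Check for the bias in our own wild types. Evidence that it lasts is limited, and results conflict across labs for reasons still unknown, with spatial coding able to persist in virtual reality.
4. For that check, counterbalance the belts and test the second both when new and after equal laps, recording about 100 laps before and after a half-belt reward move. Only the later test distinguishes passing novelty from an order effect.
5. Retest controls on their first belt, since time and repeated moves could mimic persistence.
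6. Keep separate ranges for first and second belts, and compare each line with wild types of matching history. Otherwise, a training schedule could be mistaken for a phenotype.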